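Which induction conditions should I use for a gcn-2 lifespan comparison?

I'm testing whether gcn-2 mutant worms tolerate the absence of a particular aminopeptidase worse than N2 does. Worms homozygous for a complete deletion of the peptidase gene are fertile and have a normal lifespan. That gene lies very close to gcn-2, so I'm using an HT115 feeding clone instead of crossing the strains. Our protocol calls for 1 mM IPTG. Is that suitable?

The standard choice is 1 mM IPTG for strong knockdown, and it is the right one here.

Strong induction causes trouble when the target is essential. Severe depletion can then kill both genotypes equally quickly, so you have to weaken the RNAi to see a difference in tolerance. Your deletion animals, however, are fertile and live normally. Even complete silencing should leave N2 healthy, with plenty of room for the mutant to do worse. You are asking about absence of the enzyme, and weaker induction would only leave more of it behind.

1. Confirm the insert, then grow the clone and empty vector overnight in LB with 50 µg/mL ampicillin and 10 µg/mL tetracycline.
2. Subculture with ampicillin alone, and induce with 1 mM IPTG for a fixed period of 2–4 hours.
3. Seed equal densities of bacteria onto plates containing ampicillin and 1 mM IPTG.
4. Put synchronized N2 and gcn-2 worms on both foods. Start at late L4 for an adult effect, or at hatching if you want lifelong depletion, and treat all four groups alike.
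5. Hold the temperature constant, transfer adults away from their progeny, and score survival every day or two. Censor lost animals and repeat with independent cultures.
6. Check by qRT-PCR that the transcript falls substantially and similarly in both strains.
7. Use a log-rank test on the treated groups. Then work out 1 − (mean lifespan with RNAi / mean lifespan with vector) for each strain, which accounts for any baseline difference.

A reproducibly greater loss in the mutant suggests that it depends more on the peptidase. If neither strain responds, look at the knockdown before interpreting the result. Feeding RNAi can leave residual activity, especially in neurons, so a firm negative may require editing the deletion directly into the gcn-2 background.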